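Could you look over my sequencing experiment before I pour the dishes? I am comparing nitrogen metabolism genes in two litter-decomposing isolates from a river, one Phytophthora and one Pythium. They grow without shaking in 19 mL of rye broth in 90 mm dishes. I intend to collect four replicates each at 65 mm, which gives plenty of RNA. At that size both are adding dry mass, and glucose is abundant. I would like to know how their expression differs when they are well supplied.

The biggest improvement will be to let the amino acids remaining in each dish decide the harvest. Coverage is (colony diameter / dish diameter)², so your mats would cover about 52%, which is probably too late. At your depth, expect roughly half the free amino acids to be gone by 20%, a colony only 40 mm wide. Both your checks could miss this, because mass can increase and glucose can persist after amino acids are spent.

Depletion can push Phytophthora strongly toward nitrate use while Pythium barely shifts, so it would distort the very genes you care about. Here is what I would do.

1. Make one batch of broth for everything, and freeze an uninoculated reference. Keep your 19 mL fill, which is about 3 mm deep.
2. Grow pilot dishes of both isolates, taking broth at about 28, 40, 50, 65 and 80 mm. This spans roughly 10% to 80% coverage. Check the Pythium several times daily, since it may go from half supplied to exhausted in a day.
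3. Filter the samples, precipitate protein, and have free amino acids and ammonium measured on an analyzer. You can economize with ninhydrin and glycine standards, but that reading includes ammonium. Divide spent values by the reference.
4. Pick each isolate's diameter so that about half or more remains, beginning at 40 mm. Pour extra dishes so you can pool mats.
5. At the real harvest, freeze each mat and its broth separately. Assay every broth, because inocula differ in vigor.
6. Before pooling or sequencing, drop dishes outside a preset range. I suggest 40–70% remaining, although that range is untested. Including some younger mats would help reveal any early response.
7. Check that residual concentrations match between isolates, and report them. Treat high nitrate reductase expression as a further warning in the Phytophthora only.

Recalibrate if you change the broth, depth or species.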